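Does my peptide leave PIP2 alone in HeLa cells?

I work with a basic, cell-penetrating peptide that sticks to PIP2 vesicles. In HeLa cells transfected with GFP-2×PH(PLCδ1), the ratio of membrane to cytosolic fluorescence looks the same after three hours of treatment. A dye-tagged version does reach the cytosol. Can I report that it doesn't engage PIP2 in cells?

Not yet. That tandem probe binds tightly and may keep your peptide off the lipid it occupies. In yeast, it stays at the membrane through hours of biologically active neomycin, and displacement shows up once PIP2 is partly lowered. Competition is the likely explanation, but the evidence covers one compound, so check that the approach transfers to HeLa.

Express a weak or tunable PIP2-consuming enzyme, such as an inducible membrane-targeted 5-phosphatase, alongside a catalytically dead control. Spend your effort on finding an expression level that gives intermediate membrane labeling. If the enzyme clears the membrane, the peptide has nothing left to displace.

Then image both lines with and without peptide at similar probe expression, scoring over 100 cells per group in at least three experiments. Calculate untreated minus treated labeling for each line. A larger drop with active enzyme supports reduced PIP2 availability.

Also test whether a harmless level of the enzyme makes probe-free cells grow worse in a normally tolerated peptide dose. Finally, measure total PIP2 to tell sequestration from depletion.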